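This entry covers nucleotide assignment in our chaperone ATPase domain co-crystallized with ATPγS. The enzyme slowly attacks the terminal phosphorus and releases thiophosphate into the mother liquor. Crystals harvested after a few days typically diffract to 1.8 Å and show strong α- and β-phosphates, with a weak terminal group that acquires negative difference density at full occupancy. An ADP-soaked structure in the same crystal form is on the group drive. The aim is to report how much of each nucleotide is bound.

Product references need special care when the bound product contains the phosphorus that was attacked. That centre is inverted and can retain a pose that soaked product does not reproduce, so the reference must then come from fully reacted co-crystals. In this ATPase, the attacked phosphorus departs with the thiophosphate. The ADP left behind has no inverted centre and no newly attached oxygen to account for. The ADP soak is therefore a suitable starting model, and the standard procedure applies.

1. Refine the protein without nucleotide and compute an omit map. This lets you judge the terminal group with little model bias.
2. Align the ADP structure on the binding-site residues and confirm that its ligand lies in the density. A local alignment prevents small domain movements from displacing the nucleotide.
3. Place ATPγS and ADP in mutually exclusive occupancy groups with normal tetrahedral restraints. Each site can hold only one of them at a time.
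4. Check that the adenosine is fully occupied, then set ATPγS to q and ADP to 1 − q. Both contribute to the adenosine, so it measures total binding.
5. Take the initial q from the terminal thiophosphate group, keeping its B-factors close to those of the β-phosphate. Only intact analogue contributes there, and unrestrained B-factors can conceal low occupancy.
6. Add magnesium and waters where the map supports them. Tie any water overlapping the terminal group to the ADP state, because it cannot coexist with ATPγS and would otherwise inflate q.
7. Refine once from a higher q and once from a lower one. Agreement shows that the answer does not depend on the starting guess.
8. Confirm that the negative density has disappeared, then report rounded occupancies with the crystal's age. The proportions change with time, and their correlation with B-factors limits precision.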